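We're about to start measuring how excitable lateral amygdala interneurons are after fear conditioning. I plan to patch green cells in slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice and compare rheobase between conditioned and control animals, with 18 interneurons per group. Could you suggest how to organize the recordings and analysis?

Identify each cell before pooling. About a quarter of green cells patched in these slices are principal neurons, so unequal mixtures could mimic a conditioning effect. Classify by firing pattern, add 0.2% biocytin, and verify morphology in recovered fills. Validate your reporter by co-staining spare sections for CaMKII and GAD67, taking p as the share of green cells positive only for CaMKII. Try at least 18/(1 − p) cells per group initially, which is 27 at one third. Tabulate principal and unidentified cells apart, and compare rheobase among the identified interneurons.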